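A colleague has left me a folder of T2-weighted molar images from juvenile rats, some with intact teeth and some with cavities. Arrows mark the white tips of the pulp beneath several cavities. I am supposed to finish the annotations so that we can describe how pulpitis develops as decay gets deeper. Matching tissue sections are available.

I could put those same arrows on almost every intact molar, because healthy horns are bright too. They tell me nothing either way about early pulpitis, so I'll remove them.

Using intact teeth of the same age as my guide, I'll trace where brightness runs beyond the horn on consecutive slices. I expect worsening inflammation to cover more ground without looking any whiter. Beside exposures, I'll mark dark pockets as the likeliest sites of severe disease. Support for these signs is modest, so each annotation gets checked against its section.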